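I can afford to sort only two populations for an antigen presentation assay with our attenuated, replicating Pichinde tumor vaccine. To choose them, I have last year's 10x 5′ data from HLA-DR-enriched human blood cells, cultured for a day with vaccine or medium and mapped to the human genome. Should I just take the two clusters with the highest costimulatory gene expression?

Mapping only to the human genome hid which cells contain your vaccine, and costimulatory genes also rise in bystanders. Pichinde and LCMV vector RNAs lack poly(A), yet standard 5′ oligo-dT captures them without special primers, typically in about a third of monocytes after a day. Remap with the NP, GP, L, Z and transgene coding sequences annotated as genes. After checking medium controls and empty droplets for background, rank populations within each donor by the fraction with any vector count. Sort the leading two, remembering that RNA alone doesn't establish presentation.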